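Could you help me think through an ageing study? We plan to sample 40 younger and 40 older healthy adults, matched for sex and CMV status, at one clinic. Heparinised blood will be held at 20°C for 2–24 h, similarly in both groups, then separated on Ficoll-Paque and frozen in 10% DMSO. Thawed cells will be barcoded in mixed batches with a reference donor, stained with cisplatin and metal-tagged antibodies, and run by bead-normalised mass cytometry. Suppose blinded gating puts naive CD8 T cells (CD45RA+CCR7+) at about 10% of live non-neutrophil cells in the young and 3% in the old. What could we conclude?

Following the naive CD8 cells from the vein, the first place you could lose them is the wait, through death or loss of their markers. Resting T cells survive a day in heparin at 20°C well, and CD45RA and CCR7 generally remain usable, although CCR7 intensity can shift. To turn 10% into 3%, about 70% of these cells would have to vanish or leave the gate specifically in older donors. With similar delays in both groups, that is implausible, and plotting frequency against holding time would show any smaller drift.

At the Ficoll step, the bigger change is in what accompanies them. Stored neutrophils become lighter and join the interface, which could dilute every lymphocyte percentage. Your denominator excludes neutrophils, however, so those surviving the freeze are gated out, while cisplatin removes the dead ones.

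Freezing, thawing and washing then leave some cells behind, and monocytes in particular may stick or die, changing the denominator. But that denominator would need to be more than three times larger in the older group, relative to the younger, to explain your result. Monocytes are usually only about 10–30% of mononuclear cells, so even substantial differences in their recovery fall far short. From there, mixed barcoded batches expose both groups to the same staining and acquisition losses, and the beads and reference donor track drift.

You could conclude that naive-phenotype CD8 T cells make up a markedly smaller share of the recovered non-neutrophil cells in your older adults, about 7 percentage points or 70% lower, and that this reflects a real age-associated difference in blood that sex and CMV status do not explain. It fits thymic involution and lifelong recruitment into memory populations. The result is a cross-sectional proportion, so a claim about cells per microlitre would need blood counts, but the plan supports this comparison as it stands.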